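Damage can erase the signal by which we recognise something. I've been reading that degenerating myelin sheaths keep thin bridges of membrane which confocal imaging can show as gaps, probably because they are too dim. Adding up the visible pieces likely exaggerates the loss.

Likewise, some synuclein deposits in mice lack their usual phosphorylation mark, often in dying cells. Nobody knows why, but counting only marked deposits understates death. Both methods confuse undetected with absent.

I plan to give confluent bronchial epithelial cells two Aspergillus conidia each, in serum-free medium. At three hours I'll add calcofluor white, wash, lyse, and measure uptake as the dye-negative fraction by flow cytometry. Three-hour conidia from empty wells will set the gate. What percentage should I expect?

My assay also interprets darkness, which altered physiology alone could produce. Surface conidia are my faint bridges, and calcofluor is my phosphorylation mark. Epithelium suppresses conidial metabolism within three hours, probably limiting stainable wall carbohydrate. Many conidia could therefore score as internal when hardly any are, although omitting serum may lessen the error.

Better detection helps with myelin, but I need evidence of location, because external conidia stain more weakly than even time-matched cell-free ones. I'll prelabel the whole inoculum, fix at three hours, and stain host membranes for 30 minutes with 5 µg/mL fluorescent wheat germ agglutinin. Then I'll collect full-depth confocal z-stacks and accept only conidia that orthogonal views place completely inside.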